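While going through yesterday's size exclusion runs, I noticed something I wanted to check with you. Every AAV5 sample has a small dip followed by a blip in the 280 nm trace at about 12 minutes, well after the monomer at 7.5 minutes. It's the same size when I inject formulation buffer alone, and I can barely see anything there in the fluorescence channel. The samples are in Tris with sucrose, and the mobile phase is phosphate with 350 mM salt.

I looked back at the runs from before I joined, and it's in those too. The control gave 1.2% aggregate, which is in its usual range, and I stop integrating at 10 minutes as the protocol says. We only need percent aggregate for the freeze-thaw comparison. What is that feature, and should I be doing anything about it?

That's almost certainly the solvent peak, and you don't need to do anything about it. Tris, sucrose and salts are small enough to enter all the pores, so they come out at the column's total permeation volume, which is about 12 minutes on your method. That slug of liquid has a different refractive index from the mobile phase and briefly bends the light in the UV cell, giving a dip and a blip.

You've already done the right check. Buffer alone gives the same feature, and the near absence of fluorescence fits with there being no protein in it. Aggregates elute before the monomer, so stopping integration at 10 minutes loses nothing you need, and your control is where it should be.

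Carry on with the freeze-thaw comparison, using the same channel and integration settings throughout. Let each run continue until the baseline has settled, so the feature doesn't land in the next injection, and keep a buffer blank in each sequence.

It's also worth noting total peak area alongside percent aggregate. Freeze-thaw can make aggregates large enough to be spun out or caught on the column frit, so a damaged sample may show lower recovery even when its percentage barely moves.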